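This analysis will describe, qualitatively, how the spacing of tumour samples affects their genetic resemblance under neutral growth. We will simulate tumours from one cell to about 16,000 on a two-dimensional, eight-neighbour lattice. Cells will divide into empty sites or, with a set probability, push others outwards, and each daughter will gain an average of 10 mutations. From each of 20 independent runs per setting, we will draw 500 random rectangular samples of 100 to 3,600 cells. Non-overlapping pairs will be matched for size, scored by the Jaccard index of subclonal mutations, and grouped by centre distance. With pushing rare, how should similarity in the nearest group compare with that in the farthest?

The nearest group should have clearly higher Jaccard similarity than the farthest. With pushing rare, growth occurs mainly at the edge and descendants stay near their ancestors, forming sectors. Nearby samples often share a sector and its subclonal mutations, whereas distant samples usually belong to lineages that separated early and share few or none.

Real tumours are three-dimensional, but relatives also stay together when growth is local in three dimensions. The extra dimension could alter the values and the steepness of the decline without changing its direction, which is all we aim to describe. We will therefore read a decline across the 20 runs as spatial structure that arises without selection.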